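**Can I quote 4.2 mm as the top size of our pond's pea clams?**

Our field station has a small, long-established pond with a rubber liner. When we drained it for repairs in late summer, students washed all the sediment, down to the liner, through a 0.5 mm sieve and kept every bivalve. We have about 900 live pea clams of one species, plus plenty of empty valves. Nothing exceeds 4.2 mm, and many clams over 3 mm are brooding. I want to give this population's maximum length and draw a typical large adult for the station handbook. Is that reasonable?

**Best answer**

Yes, and the reason is that you sieved the entire pond bed.

There are collections in which hundreds of small, breeding clams say little about how big the animals get. That happens when a net or corer takes only the top layer or a tiny share of the bottom. Bivalves may go on growing and changing outline after they start to reproduce, and any big ones that are scarce, clustered or buried lower down can be left behind each time.

In your pond they had nowhere to be left. The liner set a floor to burrowing, every patch went through the sieve, and a mesh that holds small clams also holds big ones. The empty valves agree with the live animals as well.

Just report a maximum length of 4.2 mm for this population, along with the date, number measured, mesh and collection method. Give the length of brooding animals as its own figure. For the drawing, choose an undamaged, representative shell from among the largest.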